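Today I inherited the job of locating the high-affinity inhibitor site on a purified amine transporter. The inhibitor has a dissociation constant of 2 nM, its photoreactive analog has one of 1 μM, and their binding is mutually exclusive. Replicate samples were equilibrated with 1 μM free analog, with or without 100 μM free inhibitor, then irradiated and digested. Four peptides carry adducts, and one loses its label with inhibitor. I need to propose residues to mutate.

Can I simply follow the peptide that lost its label? I would hesitate with a weak, greasy parent ligand. There, a real site can remain labeled despite a 100-fold excess, perhaps because the probe holds on more tightly or both molecules fit together. Unprotected sites then stay unresolved and need ranking by probe saturation and independent evidence.

Our inhibitor, however, binds 500 times more tightly than the probe, and the two cannot bind together. The fraction of labeling left should be (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and inhibitor, and Kp and KL are their dissociation constants. That comes to 2/50,002, which is effectively zero. Any label that survives is therefore not coming from the site I was asked to find.

The usual protection filter is right here. I will take the protected peptide, dock both compounds near its adduct in the inhibitor-bound conformation, and choose residues lining that pocket. For each mutant, I will measure baseline transport and inhibitor potency.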